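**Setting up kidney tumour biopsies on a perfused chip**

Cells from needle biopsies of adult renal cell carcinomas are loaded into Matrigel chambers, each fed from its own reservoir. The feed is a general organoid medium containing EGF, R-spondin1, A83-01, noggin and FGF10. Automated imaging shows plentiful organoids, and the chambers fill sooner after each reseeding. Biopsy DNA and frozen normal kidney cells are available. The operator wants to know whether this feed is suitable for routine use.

**Possible fault.** Faster filling may mean that normal epithelium is replacing the cancer, since the camera counts both. R-spondin1 and A83-01 encourage normal kidney organoids, while the carcinoma generally needs neither. Cutting EGF because the tumour has lost VHL is a poor remedy, as most tumours still require it.

**Correction.** Restart from the earliest material available.

1. Feed with Advanced DMEM/F12 containing B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. Treat these amounts as starting values.
2. Exclude R-spondin1 and A83-01 from loading onwards. Noggin and FGF10 are also unnecessary.
3. Supply 10 µM Y-27632 during dissociation and for seven days afterwards.
4. Maintain backup domes of about 20,000 cells in 40 µL, with over 75% Matrigel. Split them 1:2 to 1:3 every two to three weeks.

**Confirmation on the chip.**

1. Fill one reservoir with medium containing every factor, and the others with versions missing one apiece.
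2. Run each feed over separate, equally seeded chambers of several tumours and normal kidney. Without normal chambers, you cannot tell which omissions disadvantage the contaminant.
3. On day 14, divide each organoid count by the same sample's count in the full feed.
4. Remove factors whose tumour ratio remains close to one, particularly if the normal ratio drops.
5. Inspect the images too. Tumour organoids can turn hollow without SB202190, which a count will miss.
6. Carry the combined omissions through several passages, since one factor may have been covering for another.

**Before routine use.** Match histology, mutations and copy number to the biopsy. In clear cell cases, follow 3p loss and any VHL mutation, and treat a declining mutant fraction as a warning of overgrowth. Continue these checks, because the degree of protection in mixed cultures is unknown. Retest rarer subtypes, and do not assume this feed suits childhood tumours.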